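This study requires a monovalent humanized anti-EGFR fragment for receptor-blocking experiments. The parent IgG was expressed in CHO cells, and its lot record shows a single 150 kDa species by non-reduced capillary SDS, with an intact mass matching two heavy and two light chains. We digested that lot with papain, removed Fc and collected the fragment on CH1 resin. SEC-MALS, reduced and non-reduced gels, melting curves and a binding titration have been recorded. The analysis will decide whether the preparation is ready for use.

Identity and purity will be judged from the routine measurements. Chain pairing needs its own test when Fab is made by co-expressing Fd and light chain, because some humanized Fd chains are secreted as homodimers with Fab-like size and stability. This fragment was cut from IgG already shown to be pure and correctly paired, so each arm carries its light chain and no further pairing test is needed.

1. We will integrate the SEC trace and require at least 95% of the protein in a peak near 50 kDa. Earlier peaks will be examined for aggregate, undigested IgG and F(ab′)2, since these could cross-link the receptor.
2. We will inspect the gels for a band near 50 kDa that reduces to about 25 kDa, noting any products of overdigestion.
3. We will report the melting temperature as a baseline for later lots.
4. We will fit the binding titration using concentrations calculated from A280 and the Fab extinction coefficient.

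A preparation that meets the size criteria and retains binding will be released as Fab.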